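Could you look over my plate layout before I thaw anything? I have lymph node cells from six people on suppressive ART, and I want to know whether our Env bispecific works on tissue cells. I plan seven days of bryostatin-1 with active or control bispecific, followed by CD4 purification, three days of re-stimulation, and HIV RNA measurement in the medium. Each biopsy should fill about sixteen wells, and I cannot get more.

Divide each person's wells equally among vehicle, bryostatin alone, bryostatin with control, and bryostatin with active bispecific. A PKC agonist alone can weaken the later RNA response in some people, which could conceal killing even against your matched control. Support for this is sparse and comes from blood, so check every biopsy.

First compare bryostatin alone with vehicle, marking anyone whose decrease exceeds replicate scatter under a preset rule. Then compare active with control. If a marked person shows no benefit, call that inconclusive. Present all six, together and split by marking.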